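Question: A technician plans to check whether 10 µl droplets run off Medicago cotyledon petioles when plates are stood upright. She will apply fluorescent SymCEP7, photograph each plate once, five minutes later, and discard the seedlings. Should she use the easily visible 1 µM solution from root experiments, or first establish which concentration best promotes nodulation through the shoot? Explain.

Model answer: Photobleaching is the standard concern, but a single photograph gives it little opportunity.

A root concentration is being transferred to shoots, and bypassing a barrier can make an established dose excessive. Easier access probably explains why petiole-applied SymCEP7 promotes nodulation at 10 pM to 10 nM, while the root optimum of 1 µM reduces and delays it.

For this to mislead her, however, the measurement must depend on the plant's response. She is recording where liquid sits after five minutes, in seedlings discarded long before nodules could form. Excess signalling might well begin, but it cannot change that answer. She should use the visible 1 µM solution and inspect the photographs for runoff.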